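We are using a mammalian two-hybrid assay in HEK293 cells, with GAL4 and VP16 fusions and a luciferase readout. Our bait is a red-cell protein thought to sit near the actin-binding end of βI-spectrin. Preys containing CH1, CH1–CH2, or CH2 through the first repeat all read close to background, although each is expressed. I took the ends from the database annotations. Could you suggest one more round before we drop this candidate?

Make a prey that begins just after the first helix of CH2. That helix can suppress binding in βI-spectrin, and both of your CH2 constructs include it. The inhibition belongs to the fragment, so changing the host or reporter need not relieve it. Deleting the helix along with CH1 can reveal a strong interaction that deleting CH1 alone misses.

Find the cut by aligning βI with mouse βII-spectrin, where the corresponding fragment is 185–411. Retain the remainder of CH2, the linker and the first repeat. Build an otherwise identical prey with the helix restored, corresponding to 169–411. Add the whole amino-terminal region through the first repeat in case CH1 contributes.

Transfect these side by side, normalize to a control luciferase, and compare each with its own empty-bait background. Check protein levels again. If the shortened prey lights up, challenge it with bait point mutants and compare an equivalently cut paralogue, since partial domains can stick nonspecifically.

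The gain is uncertain for a new partner, and a positive will still need support in erythroid cells.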